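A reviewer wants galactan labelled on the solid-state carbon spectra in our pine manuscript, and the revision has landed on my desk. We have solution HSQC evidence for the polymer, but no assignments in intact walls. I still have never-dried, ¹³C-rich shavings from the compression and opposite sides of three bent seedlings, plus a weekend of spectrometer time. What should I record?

I could lose the weekend to INADEQUATE. This galactan is too static for mobility selection and too disordered for narrow lines, although the shavings never dried.

Instead, I'll collect matching cross-polarisation proton-driven spin diffusion spectra of the two sides, mixing for 30 ms so that C4 mostly reports its own residue. At 78.5 ppm (4-linked galactose) and 69.5 ppm (terminal galactose), I'll calculate compression slice − k × opposite slice to strip away overlapping cellulose. I'll set k from the 89 ppm cellulose peak, nudge it both ways, and label only stable peaks forming a galactose pattern.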